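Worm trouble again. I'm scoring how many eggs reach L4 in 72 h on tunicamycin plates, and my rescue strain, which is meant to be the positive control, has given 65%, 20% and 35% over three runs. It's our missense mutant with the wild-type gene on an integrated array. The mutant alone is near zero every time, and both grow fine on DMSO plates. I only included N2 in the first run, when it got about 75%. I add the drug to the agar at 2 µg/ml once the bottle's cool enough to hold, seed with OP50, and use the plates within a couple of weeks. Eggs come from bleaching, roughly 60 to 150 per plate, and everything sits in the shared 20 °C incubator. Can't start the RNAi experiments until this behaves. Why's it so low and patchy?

My best bet is that the effective tunicamycin dose varies between runs. Your rescue was close to N2 the only time you compared them (65% versus 75%), so N2 might have dropped in the other runs too. Survival falls steeply around this dose, and a mutant already near zero can't reveal harsher plates.

Pour one batch from a single, fully dissolved DMSO stock, with the agar held at 55 °C in a water bath. Stir well, dispense equal volumes, and standardize drying and lawn age. Store plates dark at 4 °C and use them at a fixed age, ideally within a week. Old or overheated drug gives better survival, so your best run may have had the weakest plates.

Next most likely are egg condition and timing. Bleach damage can show up only under stress, and tunicamycin slows development, so small temperature shifts can leave many worms just short of L4 at 72 h. Use a three-hour lay from well-fed day-one adults, aim for 60 to 80 counted eggs per plate, and put a logger in the incubator. Count unhatched eggs at 24 h and rescore at 96 h to separate delay from arrest.

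The third possibility is incomplete rescue, because integrated arrays can silence or express at the wrong level, and the missense protein may compete with the wild-type one. Normal growth on DMSO doesn't exclude this, since stress can demand more activity than development does. Thaw an early stock, check that all progeny carry the marker, and keep it well fed for three generations.

To tell these apart, run N2, mutant and rescue together at 0, 1, 2 and 3 µg/ml, three plates each, adding bleached eggs alongside laid ones at 2 µg/ml. If rescue tracks N2, the strain is fine, and you can use the lowest dose that still stops the mutant. If it lags even after thawing, make N2 your positive control and try another integrant, a single-copy insertion or CRISPR correction, which also removes any competing mutant protein.

Keep N2 in every run, and recheck the dose on empty-vector HT115 before starting RNAi, since different bacteria and plates can shift sensitivity.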